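A hasty reader would take fading fluorescence in a fly neural tumour for regression. Yet in larvae kept from pupating, late-induced mutant stem cells go dormant, and many lose their label while staying put, possibly because transcription slows.

Similarly, in mice with fluorescently tagged synuclein, some protein deposits lack the phosphate mark normally used to identify them. For unknown reasons these often sit in dying cells, so insisting on the mark understates death. In both cases, the condition being studied hides cells from the measurement.

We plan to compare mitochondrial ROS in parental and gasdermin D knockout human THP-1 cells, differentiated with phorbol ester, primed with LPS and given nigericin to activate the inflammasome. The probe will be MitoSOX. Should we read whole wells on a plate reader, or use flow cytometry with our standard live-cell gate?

Both options depend on injured cells remaining measurable, so both risk missing the strongest responders. The mechanisms differ, but the parts line up.

| Case | Cells missed | False conclusion |
|---|---|---|
| Fly | Dormant, unlabelled | Tumour regressed |
| Mouse | Dying, unmarked | Few cells die |
| THP-1 | Ruptured or gated out | Gasdermin adds no ROS |

Prefer the plate reader, because a viability gate rejects cells with open pores even before they burst. Parental wells may still read low through rupture, however. A second label rescues the fly and mouse counts, but cannot retrieve a burst cell's ROS signal.

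Instead, use glycine, which restrains rupture without closing gasdermin pores. Test each line, stimulated and unstimulated, with and without 5 mM glycine, added an hour before stimulation and kept in every solution. The supporting evidence comes from infected mouse macrophages, so verify protection here: parental release of lactate dehydrogenase should fall to about the knockout level. If it doesn't, shorten or weaken the stimulus. With release matched, a parental excess appearing only in glycine supports a contribution that lysis had concealed.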